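Rules tailored to ordinary positives tend to reject the unusual ones. Mass spectrometry software, for instance, drops signals below a default intensity. On some instruments this removes real but weak companion ions, which are needed to work out a metabolite's mass. Following known compounds through the filter exposes the loss.

Likewise, a laboratory that demands good ultraviolet purity ratios will discard soil-kit DNA from phenolic-rich roots. Such DNA can amplify perfectly well, since the absorbing contaminants need not hinder PCR once diluted. Each rule removes its own counterexamples before anyone examines them.

**Exercise.**

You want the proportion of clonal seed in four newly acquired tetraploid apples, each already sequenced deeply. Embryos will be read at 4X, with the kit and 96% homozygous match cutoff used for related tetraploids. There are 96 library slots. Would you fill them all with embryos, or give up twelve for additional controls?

**Solution.** The pass mark has never met a known positive from these groups. If their positives run low, it will remove them wholesale, and a larger sample won't reveal the bias. Clones would go the way of the weak ions and impure extracts, leaving the clonal proportion too low, possibly zero.

Give up the twelve slots, and choose the controls carefully. Some apple genotypes, for reasons unknown, differ from their own DNA at low coverage enough to appear outcrossed. A relative cannot reveal this, even at matching ploidy, depth and kit. Make three independent 4X libraries from each mother and process them with the embryos. Keep 96% where they agree with the established controls. Where they score lower, fit a separate fifth-percentile cutoff before counting that mother's clones.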